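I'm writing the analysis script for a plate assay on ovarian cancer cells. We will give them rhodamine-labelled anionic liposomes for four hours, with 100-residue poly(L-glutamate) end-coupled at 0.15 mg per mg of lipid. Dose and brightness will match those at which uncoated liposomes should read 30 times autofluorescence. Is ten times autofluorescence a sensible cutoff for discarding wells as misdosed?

That cutoff treats the unmodified particle as a guide to the modified one. Yet chains crowded upright on a surface can suppress its native stickiness, probably by surrounding it with a hydrated cushion.

Dense poly(L-glutamate) grafts leave about a tenth of bare association in one ovarian line. Your correctly dosed wells would then read 1 + 0.1 × 29, or about four times autofluorescence, and the script would discard them all. The direction depends on the coating: adsorbing this polymer over poly(L-arginine) gains about tenfold, and anchored hyaluronan can improve uptake in CD44-rich liver cancer cells.

Leave the threshold unset until you have run both particles on your cells. Use bare ones at the normal dose and grafted ones at 1, 3, 10 and 20 times that. Compare background-subtracted signal per dose in the linear range, choose a tolerated working dose, and derive the cutoff from grafted wells at that dose.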